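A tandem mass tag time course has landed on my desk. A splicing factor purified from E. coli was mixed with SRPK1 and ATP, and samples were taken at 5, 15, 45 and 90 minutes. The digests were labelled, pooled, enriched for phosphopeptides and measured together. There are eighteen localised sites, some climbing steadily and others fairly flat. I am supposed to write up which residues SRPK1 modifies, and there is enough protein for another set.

A table like this arises when enrichment collects phosphopeptides from the pool, whatever put the phosphate there. Bacterial substrate may arrive phosphorylated or bring contaminating kinases along. My flat sites could therefore be background or rapidly saturated targets, and even climbing ones might not belong to SRPK1.

I need substrate-plus-ATP channels. Using one batch, I will run three reactions with SRPK1 and three without for 90 minutes, spike equal β-casein into each, and digest, label and enrich them identically. Background is detected erratically, so one control will not do. Its extent also differs among labs, and these channels will show whether our preparation has any.

Since pooled samples share identifications, the evidence must come from reporter intensities. I will combine peptides by site, normalise to casein and compare the kinase-to-control ratio with replicate variation, remembering that co-isolation can compress ratios.

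Only reproducible rises get assigned to SRPK1. Doubtful rises stay provisional, unchanged sites stay unassigned, and control values accompany them all. Until then, my write-up will describe the eighteen sites as detected.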